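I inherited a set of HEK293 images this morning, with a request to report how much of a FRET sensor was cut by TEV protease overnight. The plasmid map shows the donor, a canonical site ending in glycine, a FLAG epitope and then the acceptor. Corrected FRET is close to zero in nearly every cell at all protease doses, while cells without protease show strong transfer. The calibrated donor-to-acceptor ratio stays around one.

Is there any reason to doubt complete cleavage? A site pressed against a folded domain can stay largely intact overnight, especially with methionine after the cut, leaving residual FRET that depends on dose. This map already has glycine followed by a charged spacer, and the signal is uniformly gone even at the lowest dose. The steady ratio also argues against acceptor loss. I will use the ordinary estimate, one minus the ratio of FRET efficiencies with and without protease, and report essentially complete cleavage. Nothing needs redesigning.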